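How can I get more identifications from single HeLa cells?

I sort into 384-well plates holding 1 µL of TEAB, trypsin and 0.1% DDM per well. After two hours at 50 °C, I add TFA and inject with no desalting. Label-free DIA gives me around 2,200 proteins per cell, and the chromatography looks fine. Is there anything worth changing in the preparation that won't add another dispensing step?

Add 1 mM DTT to your master mix, with no alkylation afterward. Your present recipe lets cysteines oxidize or remain disulfide-linked, so their peptides largely escape identification. DTT holds them reduced through digestion, and your TFA then preserves them. Iodoacetamide would only bring more handling and side reactions, provided the digest stays acidic.

A reasonable first recipe is 100 mM TEAB at pH 8.5, fresh DTT, 3 ng/µL trypsin and 1.5 ng/µL Lys-C, which helps complete cleavage. You can probably lower DDM to 0.01%. Keep your incubation, then immediately bring the wells to about pH 2 with 3 µL of 0.5% TFA and hold them cold. Be sure to untick fixed carbamidomethylation, or the software will miss what you recovered.

You might gain 15–20% in precursors and about half that in proteins, though not every lab sees a benefit. Test 0, 0.5, 1 and 2 mM on similarly sized cells from one plate, randomizing injections and searching without run matching or multi-cell references. Use the least DTT that maximizes cysteine precursors without worsening totals or missed cleavages.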